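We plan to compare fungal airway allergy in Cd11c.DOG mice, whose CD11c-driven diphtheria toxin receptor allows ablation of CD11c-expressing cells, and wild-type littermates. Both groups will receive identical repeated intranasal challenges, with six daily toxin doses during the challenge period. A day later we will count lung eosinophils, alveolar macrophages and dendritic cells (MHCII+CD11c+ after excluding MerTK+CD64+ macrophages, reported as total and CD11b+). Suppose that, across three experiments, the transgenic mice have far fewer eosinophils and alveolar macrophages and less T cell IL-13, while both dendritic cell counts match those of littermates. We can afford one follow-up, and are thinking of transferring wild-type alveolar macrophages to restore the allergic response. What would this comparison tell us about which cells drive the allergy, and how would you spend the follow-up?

Macrophages fall, allergy falls and dendritic cells look untouched, so the macrophage transfer has an obvious appeal. But that reading requires equal dendritic cell counts to mean that the same kinds of cells were present while T cells were being stimulated, and you have only broad totals from one final day.

Could something simpler explain the result? Chance is unlikely across three experiments, and receptor-independent toxin effects should also appear in the treated littermates. Macrophages contaminating the dendritic cell gate are largely handled by your exclusion.

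Replacement is much harder to rule out. Dendritic cells express CD11c and should be killed in these mice. From general lung biology, they are replenished within days, faster during inflammation, whereas alveolar macrophages recover slowly. Daily toxin could therefore keep removing mature dendritic cells while new arrivals refill the gate. The CD11b+ count does not settle this, because it pools several cDC2 states with monocyte-derived cells that escape a MerTK and CD64 double-positive exclusion. A minority that promotes type 2 responses, such as CD301b+ cDC2s, could vanish without moving either total.

Alveolar macrophages might still supply essential inflammatory signals. However, they are generally poor T cell stimulators and often restrain airway allergy, while cDC2s are well suited to driving IL-13. I think a hidden dendritic cell defect is the likelier account, though it remains unproven.

The transfer would separate these accounts poorly. Failure could reflect poor engraftment or the wrong cell type, and rescue would not show that dendritic cells had been intact.

Your comparison thus shows that the response depends on toxin-sensitive CD11c-expressing cells, without identifying which. I would spend the follow-up repeating it with a panel that resolves cDC1s, CD301b-positive and negative cDC2s, and monocyte-derived cells, taking absolute counts in lung and draining nodes midway through dosing as well as at the endpoint. A missing subset would become your leading candidate, while preserved subsets would considerably strengthen the macrophage case. Leave the transfer until you have that answer.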